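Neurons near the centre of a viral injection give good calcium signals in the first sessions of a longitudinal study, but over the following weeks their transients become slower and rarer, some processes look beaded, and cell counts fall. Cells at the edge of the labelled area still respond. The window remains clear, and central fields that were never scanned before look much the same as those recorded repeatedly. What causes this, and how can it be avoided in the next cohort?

The likeliest cause is toxicity from indicator overexpression. Viral expression keeps rising for weeks and is highest at the injection centre, where excess indicator buffers calcium and eventually damages cells. Similar deterioration in unscanned fields rules against photodamage. Bright, filled nuclei in the sluggish cells would support the diagnosis.

For the next cohort, pilot threefold, tenfold and thirtyfold dilutions over the full study duration, and choose the lowest dose giving usable signals. Use several small, spaced injections, and schedule recordings to finish before damage appears in the pilot. Starting at two to three weeks usually works, but cerebellar interneurons given undiluted synapsin-driven virus may deteriorate sooner, so check those from day 3. For studies lasting months, a transgenic reporter or doxycycline-regulated expression is usually more stable.

Track baseline brightness, nuclear filling, beading and decay times at every session, with exclusion criteria set beforehand. Apply these to the existing data too, because declining health can masquerade as plasticity.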